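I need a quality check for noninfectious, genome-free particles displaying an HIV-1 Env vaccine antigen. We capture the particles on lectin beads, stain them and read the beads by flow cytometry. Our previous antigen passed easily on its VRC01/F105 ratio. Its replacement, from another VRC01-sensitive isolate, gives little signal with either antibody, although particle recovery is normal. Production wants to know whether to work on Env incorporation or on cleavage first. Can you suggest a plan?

Hold off on both changes, because neither defect has been shown. Both antibodies target the CD4 binding site, where glycan shielding can suppress staining of well-cleaved Env, even from an isolate that VRC01 neutralizes.

1. Above all, measure incorporation independently of that site. Test 2G12 and PGT121, and adopt one that binds your antigen and your controls.
2. Stain parallel beads with dilutions of cleavage-dependent PGT151 and non-neutralizing F105, b6 and 39F.
3. Subtract each antibody's signal on beads carrying Env-free particles. Divide each result by the corrected incorporation signal.
4. Compare with particles bearing known cleaved and uncleaved Env. Strong PGT151 and weak non-neutralizing binding earn a provisional pass regardless of VRC01. Strong non-neutralizing binding fails. If Env is present but binds neither group, compare it with its cleavage-defective version to see whether the non-neutralizing epitopes appear.
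5. Immunoprecipitate particle Env with your incorporation antibody and blot beside uncleaved material. You want gp120 to predominate over gp160.

The approach rests on limited work with cell-surface Env, so let the controls and blot establish your bead thresholds.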